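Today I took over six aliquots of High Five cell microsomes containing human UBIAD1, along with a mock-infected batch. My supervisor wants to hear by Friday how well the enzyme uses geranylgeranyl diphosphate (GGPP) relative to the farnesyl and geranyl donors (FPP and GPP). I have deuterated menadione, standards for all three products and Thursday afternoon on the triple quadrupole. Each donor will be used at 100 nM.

I will first titrate MgCl₂ against each donor separately, adding 0, 0.1, 1, 10 and 30 mM. The family's customary supplement would tilt my answer, since microsomal MK-4 formation from GGPP is strongest with none added and drops with magnesium, while the FPP and GPP reactions climb through 30 mM. I will supplement only where I see a gain, then report preferences in one shared buffer and at individual optima, with magnesium stated. This pattern has not held in every lab, so each new preparation gets its own magnesium and pH checks.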